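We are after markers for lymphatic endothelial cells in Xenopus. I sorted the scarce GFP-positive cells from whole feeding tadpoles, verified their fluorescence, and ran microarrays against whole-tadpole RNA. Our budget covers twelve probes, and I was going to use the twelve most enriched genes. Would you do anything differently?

Let the ranks of known lymphatic markers guide your choice, even if they sit far down. Tadpole digestive cells may fluoresce enough to be collected, and a few can fill your top twelve with abundant transcripts made nowhere else. Seeing fluorescence does not exclude them. Look up each leader's home tissue, and put aside any run of pancreatic enzymes, along with genes that covary with it across arrays. Spread your probes over the remaining candidates, down to the known markers, and stain intact tadpoles. Retesting the sorted RNA would reproduce any contamination.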